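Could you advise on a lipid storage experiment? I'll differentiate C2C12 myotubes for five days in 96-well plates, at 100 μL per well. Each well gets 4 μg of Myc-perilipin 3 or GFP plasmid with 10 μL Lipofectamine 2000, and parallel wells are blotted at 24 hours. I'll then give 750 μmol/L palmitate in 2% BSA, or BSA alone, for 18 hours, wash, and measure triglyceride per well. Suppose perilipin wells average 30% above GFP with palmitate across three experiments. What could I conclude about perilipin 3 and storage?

Lipofectamine 2000 delivers DNA using cationic lipids, which also damage membranes as the dose rises. A 96-well culture normally gets about 0.2 μg of DNA and 0.5 μL of reagent. Your 4 μg and 10 μL are the amounts for a six-well plate, roughly twenty times too much, and the reagent would make up about a tenth of the medium.

At that dose I would expect extensive myotube death and detachment in both groups. Palmitate at 750 μmol/L will stress the survivors further, and washing will remove loosened cells. Triglyceride per well will then depend heavily on how many cells remain.

Giving GFP wells the same dose doesn't reliably cancel this. When losses are heavy, small differences between plasmid preparations or expressed proteins can matter greatly. For illustration, 26% versus 20% survival would produce your entire 30% increase with identical storage per cell. Three experiments could repeat that bias, and the 24-hour blot only confirms expression before palmitate.

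You therefore couldn't conclude that perilipin 3 increases storage. Scale down to roughly 0.1–0.2 μg of DNA and 0.3–0.5 μL of reagent, and pilot this against untransfected wells, checking survival after palmitate and the proportion of GFP-positive myotubes. If these transfect poorly, as mature myotubes often do, use adenoviral delivery. Then measure triglyceride relative to protein or DNA. An increase that persists with comparable, good survival would support greater storage.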